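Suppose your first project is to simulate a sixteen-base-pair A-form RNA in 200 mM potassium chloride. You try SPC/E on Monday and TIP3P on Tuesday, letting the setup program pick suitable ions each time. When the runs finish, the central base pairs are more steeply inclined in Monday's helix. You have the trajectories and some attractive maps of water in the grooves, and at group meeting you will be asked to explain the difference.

Every water model here comes with its own potassium, and equal concentrations of those ions bind unequally. SPC/E's version crowds the major groove and phosphates more, which probably explains most of your extra inclination. Water maps cannot separate these causes. So trade the ion parameters between the solvents and run both controls, keeping boxes and ion numbers fixed. Count the cations in contact with RNA, out to roughly 3.5 Å. If contacts and inclination travel with the ions, credit the ions, and give water only what remains. Published support is slim, so do run that check.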